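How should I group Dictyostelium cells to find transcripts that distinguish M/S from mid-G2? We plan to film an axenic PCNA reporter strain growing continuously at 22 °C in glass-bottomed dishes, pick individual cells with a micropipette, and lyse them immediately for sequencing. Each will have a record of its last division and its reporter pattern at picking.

Sorting transcriptomes by division timing can go wrong when phase is presumed from the hours since a synchronizing shock. After cold release, the first Dictyostelium cycle is probably distorted, and transcripts precede division, so centering on that wave can invert a signature. There you would compare 5–7 hours with 3 hours.

Your cells, however, receive no shock, and each one's phase is observed at lysis. There is no recovery cycle to discard and no presumed G2 sample that could really be something else. Make the obvious comparison: group mitotic cells with those showing the S-phase PCNA pattern, test them against cells midway between divisions, and keep the significantly enriched genes.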